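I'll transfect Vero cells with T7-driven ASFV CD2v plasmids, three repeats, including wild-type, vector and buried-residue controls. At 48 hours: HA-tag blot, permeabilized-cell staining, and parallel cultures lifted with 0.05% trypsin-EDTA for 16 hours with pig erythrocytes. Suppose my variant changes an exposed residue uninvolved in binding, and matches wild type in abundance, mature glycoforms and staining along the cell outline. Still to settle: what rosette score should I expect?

Permeabilized staining detects internal as well as surface CD2v, and only surface protein can capture erythrocytes. A substitution that blocked trafficking could therefore reduce rosettes without touching the binding site.

For that to happen here, the variant would have to be substantially retained while looking normal in both readouts. Retention in the endoplasmic reticulum would give mainly immature glycoforms and reticular or perinuclear staining, and degradation would weaken the blot. Instead, normal mature glycoforms indicate passage through the Golgi, and the matching cell outline indicates delivery to the plasma membrane. A small difference in surface density could go unnoticed, but is unlikely to move a rosette score much, since each erythrocyte is held by many contacts. Trypsin treatment is shared with wild type, and 16 hours allows cleaved surface protein to be replaced.

I should expect a wild-type rosette score, roughly 100% when normalized to wild type, within the scatter of the three repeats. Both the proportion of expressing cells with rosettes and the number of erythrocytes per rosette should be similar. The absolute percentage of cells forming rosettes will depend on transfection efficiency. Vector should give essentially none, and the buried-residue control should give few or none if it misfolds as intended. I will score all groups with the same threshold and read a wild-type result as showing that this substitution is tolerated for erythrocyte binding.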